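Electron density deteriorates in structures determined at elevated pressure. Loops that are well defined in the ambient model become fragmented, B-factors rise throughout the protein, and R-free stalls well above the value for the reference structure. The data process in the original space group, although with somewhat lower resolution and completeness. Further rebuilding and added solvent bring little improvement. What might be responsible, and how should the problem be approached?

Because the deterioration is global, I would suspect the lattice or the data and pause rebuilding. Consider these causes in order:

1. Pressure has disordered the lattice or started a transition. Look for split spots, rising mosaicity and jumps in cell dimensions. Lost symmetry can hide behind twinning, so reprocess in P1, check each symmetry operator and run an L-test. Refine in plausible subgroups with consistent free flags, adding a twin law only if justified.

2. The pressure cell is corrupting intensities. If scales and residuals vary with angle, mask gasket shadows and diamond reflections, reject obstructed frames and correct for absorption.

3. Radiation damage has accumulated. If late frames are worse than early ones, truncate the data and merge fresh crystals.

4. The ambient model no longer fits. Use the measured cell, repeat molecular replacement or refine domains as rigid bodies, then try simulated annealing and TLS. Loops that remain fragmented may occupy several conformations.

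First, refine the ambient structure against data trimmed to the same reflections, to see how much coverage alone explains. Then collect low-dose data from one crystal in the cell before, during and after compression. Recovery indicates a reversible pressure effect, while persistent deterioration suggests damage.

For new data, use 25 to 50 MPa steps with ten-minute holds. If diffraction collapses at a reproducible pressure, try holding a fresh crystal overnight at about two-thirds of that value, then check diffraction above the threshold. This may let the lattice cross a transition in an orderly way, though it won't suit every protein. If disorder persists, collect just below its onset or try another crystal form.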